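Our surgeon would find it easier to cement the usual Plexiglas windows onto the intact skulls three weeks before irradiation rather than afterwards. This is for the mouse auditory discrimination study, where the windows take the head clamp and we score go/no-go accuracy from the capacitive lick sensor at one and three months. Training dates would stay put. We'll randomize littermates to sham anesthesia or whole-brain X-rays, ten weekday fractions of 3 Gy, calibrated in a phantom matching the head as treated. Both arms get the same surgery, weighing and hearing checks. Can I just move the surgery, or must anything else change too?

A head carrying Plexiglas and cement is a slightly different target from a bare one, and with the new order the beam will meet the implant. Could the brain receive a different dose? Acrylic interacts with X-rays much as soft tissue does, so a thin window adds only a little attenuation or buildup. More decisively, the calibration uses a phantom matching the head as treated, which now means a head with its window. That difference is already accounted for.

Is an irradiated window equivalent to an unirradiated one? Only one arm's implants will be exposed, so damage could in principle affect clamping in that arm alone. However, acrylic needs doses in the kilogray range to change mechanically, and the total here is 30 Gy. Subtle optical changes would not matter either, because the window holds a clamp and the data come from a capacitive lick sensor.

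What about the tissue underneath? A fresh wound responds to radiation differently from a healed one, but three weeks allows the scalp to heal and acute inflammation to subside. The skull stays intact, so there is no craniotomy injury for the radiation to compound. Operating first also means that both arms have surgery on unirradiated tissue, whereas the old order asked one arm to heal after 30 Gy.

The implants will be some weeks older at each test, which leaves a little more time for loosening. Cemented head fixtures ordinarily last for months, though, their age will be the same in both arms, and a loose one would be evident at clamping. Radiation could also affect hearing or body condition and thereby alter accuracy, but that was equally true under the old schedule, and the hearing checks and weighing address it. With training dates fixed, the mice reach each test with the same practice and the same interval since irradiation as before.

You can move the surgery to three weeks before irradiation and leave the rest of the protocol as it is.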